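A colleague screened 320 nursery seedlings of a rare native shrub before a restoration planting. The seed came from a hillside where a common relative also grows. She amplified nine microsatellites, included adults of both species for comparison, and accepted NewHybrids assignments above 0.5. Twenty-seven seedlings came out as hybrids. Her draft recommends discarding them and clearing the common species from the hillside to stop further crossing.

The draft has not yet shown that any crossing occurs. Microsatellite alleles can reach the same length independently in two species, and across only nine loci a pure seedling can look mixed by chance. Mislabeling around one in ten is plausible, which would explain all 27. That rough rate has a narrow basis and may differ in shrubs.

Before clearing anything, she should do the following.

1. Assemble pure adults of both species from neighboring and remote stands.
2. Simulate both parental classes, F1s, F2s and backcrosses from them, and classify these exactly as she did the seedlings.
3. Multiply the fraction of simulated parentals miscalled by 320, and ask whether 27 exceeds that expectation, allowing for its uncertainty.
4. Compare each seedling with Structure at K = 2, leaving disagreements open because Structure can overlook hybrids.
5. Reanalyze subsets, with and without the adults, and distrust shifting assignments.
6. Confirm mixed ancestry by typing candidates and references at thousands of SNPs.

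Meanwhile, she should hold the 27 separately as putative hybrids.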